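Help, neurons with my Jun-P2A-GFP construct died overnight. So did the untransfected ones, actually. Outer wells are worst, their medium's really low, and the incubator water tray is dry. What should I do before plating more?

Refill the water tray first, because evaporation almost certainly killed them. Losing water concentrates the salts in the medium, and neurons tolerate that badly. Low volumes, worse outer wells and dead untransfected cells all fit, so there's no reason here to change your Jun construct.

Clean the tray, fill it with warm sterile distilled water, and let the incubator equilibrate overnight. Check that the door closes and its gasket seals, especially if the tray dried unusually quickly. Confirm 37°C with a separate thermometer and check CO2 once humidity has recovered, since some sensors misread in dry air. Tell anyone sharing the incubator, too.

Before using more neurons, leave a plate of medium in there for 24 hours, weighing it before and after. It should lose no more than about 1% of its liquid weight, with edge and center wells matching in volume and color. If it loses much more, use another incubator until this one has been checked.

For the next plating, use the inner wells and fill the outer ones with sterile water or PBS. Give the cells a full volume, around 500 µL to 1 mL per well in a 24-well plate or 150 to 200 µL in a 96-well plate, and keep them away from the door. A weekly tray check with someone's name on it should prevent a repeat.

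If any central wells survived, you can gradually replace the lost volume with warm sterile water, since topping up with medium leaves the salts high. Use those only for practice or checking GFP expression. Osmotic stress activates JNK and c-Jun, so even healthy-looking survivors would be misleading in this particular experiment.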